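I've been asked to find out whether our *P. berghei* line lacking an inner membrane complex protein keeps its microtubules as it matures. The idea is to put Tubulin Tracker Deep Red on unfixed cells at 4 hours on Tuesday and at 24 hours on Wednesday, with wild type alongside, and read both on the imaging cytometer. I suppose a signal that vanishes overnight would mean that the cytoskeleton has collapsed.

Wednesday's cells will be intact mature ookinetes, whose membrane limits entry of this dye. Even wild type could go dark with its microtubules in place. I'll give them 250 µg/mL lysophosphatidylcholine for 2 minutes and wash before staining, expecting just a portion to light up. Other labs' results are mixed, so this first time I'll keep an untreated aliquot, with Tuesday's cells as my positive control, and drop the treatment if that aliquot labels. I'll record the fraction labeled and won't call anything a collapse without fixed-cell immunofluorescence.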